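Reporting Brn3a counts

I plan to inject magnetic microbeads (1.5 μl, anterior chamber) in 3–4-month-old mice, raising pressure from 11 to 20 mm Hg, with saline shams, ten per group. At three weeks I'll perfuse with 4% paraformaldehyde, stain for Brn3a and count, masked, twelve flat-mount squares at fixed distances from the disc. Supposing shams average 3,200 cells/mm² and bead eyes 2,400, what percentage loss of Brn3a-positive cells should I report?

I'm counting cells per unit area, so I first want to know whether a square millimetre means the same thing in both groups. Flat-mount sampling suits a mature retina of stable size, where squares at fixed distances from the disc land on comparable tissue. That matters because ganglion cell density varies from centre to periphery. A young, growing eye can enlarge substantially under pressure, spreading its cells out without losing any.

Could that happen here? Mouse eyes can enlarge somewhat under sustained pressure, so I wouldn't assume no stretch at all. But to turn 3,200 cells/mm² into 2,400 by spreading alone, retinal area would have to grow by a third, or about 15% in each direction. These are adults with most of their eye growth behind them, exposed to an extra 9 mm Hg for only three weeks. My rough expectation is a few percent of linear expansion at most. Even 2% would only bring the underlying loss to about 22%, and the squares would then sample originally more central, generally denser retina, partly offsetting the dilution. Outlining the flat mounts would give their areas cheaply, but I don't expect that to change the reading.

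The method also relies on cells keeping their marker. Stressed ganglion cells can turn down Brn3a before they die, so the fall in stained cells may somewhat exceed actual death. That would matter for a claim about the number killed, but the quantity requested is Brn3a-positive cells, which is what is being counted.

So I get (3,200 − 2,400)/3,200, and I would report a 25% loss of Brn3a-positive cells, expressed as density relative to saline shams at three weeks. That is 800 fewer cells/mm², with 75% remaining.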